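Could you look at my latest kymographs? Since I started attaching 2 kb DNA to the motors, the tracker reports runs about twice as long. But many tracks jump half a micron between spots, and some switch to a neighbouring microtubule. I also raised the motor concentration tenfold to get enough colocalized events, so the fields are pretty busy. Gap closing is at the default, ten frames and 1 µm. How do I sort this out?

I can't see the kymographs here, but your description points strongly to the tracker joining different motors into one run. At tenfold higher concentration, a ten-frame, 1 µm search will often find another spot after the first detaches. Sudden half-micron jumps and switches between microtubules fit that, so don't trust the doubling yet.

Reanalyse the existing movies with gap closing of one or two frames and a linking distance just above the expected movement, often 200 to 300 nm. Track along individual microtubules, excluding crossings and close neighbours. Then trace about 50 isolated runs by hand. If the doubling disappears in both, you have your answer.

For the next experiment, return to the original motor concentration and get colocalization by improving coupling: preincubate motor and DNA at high concentration, then dilute just before imaging. Alternatively, keep the motor concentration high and track only sparse labelled DNA. Include motor without DNA at the same concentration and with identical tracking settings, because your present comparison changes two things at once.

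If longer runs survive in sparse fields, check spot brightness or bleaching steps for multiple motors on one DNA. A modest increase may also be real for single motors, because slowly diffusing DNA can give a detached motor time to rebind, merging runs without a visible jump. If so, shorter DNA or higher salt should shrink the increase over DNA-free motors. A 2 kb DNA is about 0.7 µm long, so its label can wobble, which makes the motor channel the better one for precise positions.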